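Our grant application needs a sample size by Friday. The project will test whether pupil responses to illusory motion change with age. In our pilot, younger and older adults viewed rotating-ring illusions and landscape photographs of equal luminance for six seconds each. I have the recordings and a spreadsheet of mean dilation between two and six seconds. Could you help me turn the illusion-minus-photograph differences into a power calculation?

Rescore the recordings before calculating anything, because your spreadsheet may omit the response you want to study. Illusions can start constricting the pupil roughly 350-500 ms after onset, with recovery under way well before your window opens. You could end up powering the project for whatever remains afterwards.

Make the baseline-corrected mean over 0-6 seconds your primary outcome. Since six seconds will dilute a brief dip, also prespecify means before and after two seconds, plus the slope from diameter = a + b × time at about 400-650 ms. The evidence behind that interval is slim, so check where the curves part in both age groups.

For each outcome, compute each person's illusion-minus-photograph difference. For 80% power at a two-sided 5% level, you need approximately 16 × (SD / D)² people per group, where SD is the within-group standard deviation of those differences and D is the smallest age effect worth detecting.

Budget also for physically matched rings that look motionless, motion ratings after recording and gaze checks. Otherwise, an age difference in responses to contrast could pass for altered motion perception.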